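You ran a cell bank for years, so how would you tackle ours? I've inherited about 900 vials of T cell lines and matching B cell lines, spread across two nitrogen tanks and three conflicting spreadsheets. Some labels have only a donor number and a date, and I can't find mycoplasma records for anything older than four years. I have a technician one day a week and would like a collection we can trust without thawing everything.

I'd inventory everything without thawing, then validate only the lines you need. Rank them by current use and irreplaceability, and test the rest when someone requests them.

Start with the tanks. Working in pairs, photograph labels and record positions one box at a time in nitrogen vapor, allowing six to eight technician days. Give each vial an ID in one database, then match the spreadsheets and notebooks against it, flagging conflicts. Group vials into lots by donor, line and freeze date, marked verified, untested or unidentified.

Thaw one vial per priority lot, about four lots a fortnight, with someone covering midweek feeds. Grow them in quarantine without antibiotics and run mycoplasma PCR after one to two weeks. Treat missing records as untested. STR profiling confirms donor pairing, CD3 and CD19 staining resolves cell type, and an antigen test confirms T cell specificity. Do the B cell lines first, since you'll need them as presenting cells.

Rebank passing lots as roughly five master and ten working vials, split between tanks, preferably in vapor phase. Discard contaminated lots unless irreplaceable, in which case treat and retest. Never thaw a last vial without being ready to expand it, and require a database entry for every deposit or withdrawal from now on.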